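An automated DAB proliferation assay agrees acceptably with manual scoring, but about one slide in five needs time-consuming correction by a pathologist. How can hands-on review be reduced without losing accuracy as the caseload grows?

Fix the commonest failures first, then send only risky slides for review.

1. Audit 50 to 100 corrected slides by cause. Usually a few dominate, such as counted lymphocytes or stroma, folds and poor focus.
2. Correct staining and scanning faults at source, and retrain the tumour classifier on the pathologists' corrections. If weakly stained granulocytes inflate counts, as they can in mast cell tumours, strongly positive nuclei per mm² may work better, but this misses paler tumour cells and needs its own cutoffs.
3. Have a technician check image quality and regions first.
4. Flag slides with low cell counts, heavy artefact, marked inflammation or scores near a decision cutoff, and release the rest.
5. Keep reviewing a random 5 to 10% of unflagged slides to catch misses and drift.

Validate the rules on separate cases before reducing review. Also check how often corrections change the final category, because edits that never do can often be dropped.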